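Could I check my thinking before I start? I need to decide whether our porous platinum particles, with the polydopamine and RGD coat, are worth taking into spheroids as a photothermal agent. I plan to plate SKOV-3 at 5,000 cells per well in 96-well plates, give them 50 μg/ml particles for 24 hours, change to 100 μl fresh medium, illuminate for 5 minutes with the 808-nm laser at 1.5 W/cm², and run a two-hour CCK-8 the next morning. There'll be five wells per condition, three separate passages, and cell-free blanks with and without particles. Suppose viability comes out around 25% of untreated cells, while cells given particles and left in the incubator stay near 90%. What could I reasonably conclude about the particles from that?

Your illuminated wells differ from the dark ones by the laser exposure, so the first question is whether that could kill cells by itself. A 0.32 cm² well receives about 0.5 W, and 3 mm of medium absorbs roughly 0.6% at 808 nm, or 3 mW. Over five minutes that is about 0.9 J, enough to warm 100 μl by only 2 °C even with no heat loss. Unpigmented cells and phenol red absorb very little there, whereas killing three quarters of the cells that quickly takes temperatures in the upper 40s or beyond. The laser alone is therefore an unlikely explanation.

The particles have much more heating capacity, although the medium change limits it. Assuming a 100 μl dose, you add 5 μg per well. If 1 to 2 μg stays in or on the cells and plastic, it might absorb very roughly 5 to 20% of the beam, or 25 to 100 mW against the medium's 3 mW. With losses of a few milliwatts per degree, the upper part of that range could be lethal. Poor retention would weaken the effect, so it can't explain away a positive result.

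Platinum and polydopamine could also add absorbance or react with the CCK-8 reagent, but your particle blanks check for that, and extra colour would tend to hide killing.

You could reasonably conclude that the particles are well tolerated in the dark at this dose and cut metabolic viability by about 70% on illumination, most likely through heating. That justifies trying spheroids, and a few illuminated wells without particles would cheaply document the laser's small contribution. The result wouldn't yet show that RGD provides targeting or that the particles will penetrate a spheroid.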